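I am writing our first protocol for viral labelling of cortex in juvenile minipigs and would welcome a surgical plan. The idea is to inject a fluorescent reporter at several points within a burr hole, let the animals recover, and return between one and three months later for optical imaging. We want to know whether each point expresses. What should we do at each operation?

The choice that matters most is where you inject. Lateral sites finish up beneath bone over such a wait, whereas medial sites remain visible, so an even spread can make working injections look dead. This is known from limited observation in young Yucatans with openings over the rostral gyrus. For another breed or location, your own maps will tell you whether it applies.

At the first operation, group the injections on the midline side, sparing the sagittal sinus and cortical vessels. Record each position relative to those vessels, since no distance from the rim is known to be safe. Fit a window you can revise, such as a flat, rimless silicone disk reaching at least 5–10 mm under the dura and glued to it. Placing it can tear veins, so confirm that bleeding has stopped before closing.

At the second, find the recorded positions first. Clear away any opaque membrane beneath the window and fit a new disk if you do. For any site under bone, enlarge the opening and resecure the window before you judge expression.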